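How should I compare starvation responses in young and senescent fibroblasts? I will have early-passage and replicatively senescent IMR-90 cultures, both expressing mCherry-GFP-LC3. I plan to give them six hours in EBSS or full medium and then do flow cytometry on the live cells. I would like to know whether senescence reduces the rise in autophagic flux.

People usually compare mCherry/GFP ratios, but that hides any response in which both colours fade together. MCF-7 cells at six hours of starvation can lose almost as much red as green, the red presumably being digested in autolysosomes. If only one of your cultures did that, you could mistake its flat ratio for poor autophagy.

Labs don't all get the same result here, so test young and senescent cells individually. Run each fed and in EBSS for six hours, plus or minus 0.1 μM bafilomycin A1, and view the individual channels beside the ratio. With steady red in both cultures, the ratio is fine.

If either shows a red decline that flattens the ratio and is prevented by bafilomycin, analyse the colours separately in both. One reasonable way to handle nonspecific fluorescence changes is to treat young and senescent cells expressing mCherry-GFP without LC3 alongside them. Work out starved mean/fed mean for every culture and channel. Then take 1 − (LC3 value/age-matched no-LC3 value), and compare the ages once for GFP loss and once for mCherry loss.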